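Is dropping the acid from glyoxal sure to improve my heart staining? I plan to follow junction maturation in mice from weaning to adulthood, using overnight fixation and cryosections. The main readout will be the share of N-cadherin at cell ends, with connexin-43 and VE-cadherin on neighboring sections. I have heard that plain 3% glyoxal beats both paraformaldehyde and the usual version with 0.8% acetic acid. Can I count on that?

Yes, plain glyoxal is the right starting point for mouse heart fixed overnight. It gives better signal-to-noise than overnight paraformaldehyde for both N-cadherin and connexin-43. Adding 0.8% acetic acid knocks N-cadherin down severalfold, to around the paraformaldehyde level. That is established for at least one antibody, so the size of the gap could differ with yours. The acid also harms connexin-43, but it is harder to say by how much.

Do not expect the same benefit for VE-cadherin, where plain glyoxal has no clear edge over paraformaldehyde.

For 100 mL, use 7.5 mL of 40% glyoxal and 92.5 mL of PBS. Skip the ethanol as well, although at 20% it takes only about 10–30% off signal-to-noise. Perfuse, then fix overnight at 4 °C. One way to proceed is overnight steps in 15% and 30% sucrose, followed by sectioning and an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20.

Your readout depends on seeing faint staining away from the cell ends, so use the plain fixative at every age.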